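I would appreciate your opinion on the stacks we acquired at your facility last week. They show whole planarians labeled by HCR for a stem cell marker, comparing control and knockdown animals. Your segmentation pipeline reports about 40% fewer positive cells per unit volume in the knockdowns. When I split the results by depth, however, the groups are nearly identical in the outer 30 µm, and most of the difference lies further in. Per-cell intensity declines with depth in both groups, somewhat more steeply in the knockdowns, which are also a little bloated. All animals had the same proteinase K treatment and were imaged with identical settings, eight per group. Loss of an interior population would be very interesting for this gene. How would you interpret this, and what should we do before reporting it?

I suspect a detection artifact. Signal fades faster in the bloated knockdowns, so more deep cells probably fall below the segmentation threshold. Swelling also lowers cells per volume without any loss. Before reporting it, I would do the following:

- Inspect deep slices for missed cells, and dim the control stacks to match the knockdown falloff. If resegmenting reproduces the deficit, attenuation could explain it.
- Count positives per nucleus and per animal. Check whether the nuclear stain fades too, which suggests optical loss (clear the samples) rather than poor probe penetration.
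- Repeat both groups with DEEP-Clear S1 (30 minutes at 37 °C, after bleaching) replacing proteinase K, which aids penetration but barely brightens cells. S1 improves both, though deep counts still need checking by hand.
- Stain transverse sections from matched levels in both groups and count blind, which is the decisive test.

If the interior deficit persists in sections, ideally with a second stem cell marker, I would believe it.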